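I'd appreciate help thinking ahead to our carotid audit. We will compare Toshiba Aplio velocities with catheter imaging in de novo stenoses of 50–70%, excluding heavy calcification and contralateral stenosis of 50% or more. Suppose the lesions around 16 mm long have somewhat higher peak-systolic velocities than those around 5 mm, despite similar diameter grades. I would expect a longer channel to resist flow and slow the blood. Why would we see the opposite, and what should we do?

That pattern can occur, and it is clearer from roughly 7 mm, although that cutoff is tentative. Its cause isn't established. Length may itself raise velocity, or the longer plaques may be more irregular, or tighter than their diameter grades reveal.

You are right that a longer narrowing loses more pressure at a given flow and area. But mean velocity is flow divided by area, so resistance alone does not determine jet speed.

Results differ between labs, so test your pattern properly. Measure total angiographic length in diastole, in the view showing it longest. Obtain minimal area by intravascular ultrasound or densitometry, because assuming a circle from diameter can nearly halve it. Regress log peak-systolic velocity on log area and log length, allowing perhaps 200–300 lesions.

Consider a supplementary correction only if the length coefficient is clearly positive, grading improves in held-out patients, and duplex lengths match angiography. Meanwhile, record length, confirm borderline cases with other imaging, and retain your validated criteria, since an unsupported downgrade could deny someone treatment.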